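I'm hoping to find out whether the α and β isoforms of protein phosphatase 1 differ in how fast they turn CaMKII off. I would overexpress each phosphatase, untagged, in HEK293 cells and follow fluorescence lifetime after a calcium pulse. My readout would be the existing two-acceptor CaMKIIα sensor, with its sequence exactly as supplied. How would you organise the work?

You can begin with the imaging. Sizing and cleavage checks become necessary when the isoform inside a multisubunit sensor changes. Green Camui, a CaMKII sensor, shows why: built on β, it gives abundant undersized species in cleared HEK293 lysate.

Your α and β are phosphatases, while your reporter remains the established CaMKIIα construct, which forms normal complexes in that lysate. Set up each phosphatase and an empty-vector control, match expression and stimulation as usual, and compare decay times across independent transfections.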